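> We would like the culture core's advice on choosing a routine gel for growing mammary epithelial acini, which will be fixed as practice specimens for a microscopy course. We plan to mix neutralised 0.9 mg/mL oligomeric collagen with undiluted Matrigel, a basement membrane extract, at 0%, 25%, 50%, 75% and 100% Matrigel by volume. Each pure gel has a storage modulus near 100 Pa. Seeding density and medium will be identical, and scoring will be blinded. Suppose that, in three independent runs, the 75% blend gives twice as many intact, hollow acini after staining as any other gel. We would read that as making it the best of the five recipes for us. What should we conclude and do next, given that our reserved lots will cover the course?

The blends change several things together. Raising the Matrigel fraction adds laminin and growth factors while diluting collagen, which falls to about 0.23 mg/mL in the 75% blend. Each network also dilutes the other, and stiffness generally depends nonlinearly on concentration, so two gels near 100 Pa need not give a mixture near 100 Pa. This would undermine a claim that composition acted independently of mechanics. The proposed reading only ranks five recipes, however, and whatever stiffness a recipe produces is part of that recipe.

The gel also has to hold the specimen during processing. Matrigel is known to soften or partly dissolve with cold handling and formaldehyde fixation, whereas fibrillar collagen holds together better. The 75% blend could therefore win by retaining acini through the washes, even if pure Matrigel grew just as many. Since the course needs intact specimens after staining, better retention is a legitimate advantage, and the score was taken at the right stage to include it.

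Optics offer another possible bias. Collagen fibrils scatter light, and gels that set at different speeds let cells settle to different depths, making lumens easier to see in some than in others. Blinding would not remove that difference. Yet acini whose lumens are easier to see make better teaching material, so this objection also falls away.

Chance and batch variation remain. A twofold lead over every alternative in three independent, blinded runs with identical seeding and medium is unlikely to be a fluke, although its exact size is uncertain. Matrigel varies between lots, so the ranking might not transfer to a later purchase, but the reserved lots cover the course. An untested ratio might do better still, which has no bearing on which of these five is best.

The reading can be accepted with good confidence as a practical choice for these materials, without any claim about why the blend wins. The next step is to adopt the 75% Matrigel blend and prepare the course specimens from the reserved lots by the same culture and staining procedure.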